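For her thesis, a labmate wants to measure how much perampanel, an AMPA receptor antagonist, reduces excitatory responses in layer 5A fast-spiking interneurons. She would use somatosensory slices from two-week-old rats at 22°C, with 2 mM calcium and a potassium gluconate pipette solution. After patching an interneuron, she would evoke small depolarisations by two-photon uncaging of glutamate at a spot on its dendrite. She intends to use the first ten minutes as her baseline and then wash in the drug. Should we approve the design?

Yes, the design suits her question.

The cell type might bring to mind a problem with paired recordings. When a layer 5A pyramidal cell is patched and repeatedly fired in a rat somatosensory slice, the response in its fast-spiking partner grows to almost twice its initial size within 20–30 minutes. An early baseline can then hide a drug's inhibition. That growth comes from the recorded pyramidal cell putting out more transmitter. In her experiment, light frees the glutamate from a caged compound, and no presynaptic cell is patched or driven. The source of the growth is therefore absent.

She can follow the ordinary procedure.

1. Patch the interneuron, confirm that it is fast-spiking, and note its membrane potential and access resistance.
2. With caged glutamate equilibrated in the bath, choose a dendritic spot and a light pulse that gives a small response well below spike threshold.
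3. Fix the spot position, laser power, pulse duration and interval, so that each flash delivers the same dose.
4. Record the ten-minute baseline, with the drug's solvent already present.
5. Add perampanel without changing the concentration of caged glutamate. Keep flashing at the same interval until the block settles, and then record ten more minutes.
6. Apply the usual quality criteria, keeping the dendrite in focus and the membrane potential constant, and excluding cells whose access resistance moves by more than 15%.
7. Divide the mean response in the drug by the baseline mean, and subtract the result from one to obtain the fraction blocked. Repeat in fresh slices and summarise across cells.

The result will describe how strongly perampanel reduces the interneuron's response to a fixed dose of glutamate. Approve the design with its early baseline.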